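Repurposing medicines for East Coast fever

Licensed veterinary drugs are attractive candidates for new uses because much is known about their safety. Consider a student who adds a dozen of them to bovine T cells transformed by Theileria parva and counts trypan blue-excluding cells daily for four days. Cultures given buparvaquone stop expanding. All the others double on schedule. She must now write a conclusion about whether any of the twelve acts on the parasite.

Her data support only this statement: "No effect on host growth; antiparasitic activity not determined." Although the lymphocytes depend on Theileria, their division can continue for days despite a parasite loss comparable to that caused by buparvaquone. Perhaps the remaining parasite nuclei suffice, though this is unproven. The reference drug's behavior cannot vouch for drugs that work differently.

To reach a verdict, she should image cultures treated with each of the twelve, starting at 10 µM for 48 hours, alongside vehicle and 50 ng/mL buparvaquone. DAPI and a parasite nuclear stain such as anti-H3K18me1 allow her to count parasite nuclei in at least 50 lymphocytes per condition, in three separate experiments. The fraction lost is one minus the ratio of treated to vehicle nuclei per cell. A loss exceeding three standard deviations of vehicle variation qualifies as a hit, even in a thriving culture.

Such compounds are known from little chemistry, so any hit needs confirmation at lower doses and in another line. A reduced load in culture does not establish cure in cattle.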